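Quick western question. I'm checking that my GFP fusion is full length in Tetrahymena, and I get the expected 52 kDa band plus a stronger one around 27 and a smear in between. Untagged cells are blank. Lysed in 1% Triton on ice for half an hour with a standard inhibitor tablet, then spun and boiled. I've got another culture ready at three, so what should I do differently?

Skip the Triton incubation and denature the cells immediately. Your pattern looks like proteolysis during lysis: Tetrahymena is rich in lysosomal proteases that detergent releases, and they trim fusions down to the resistant 27 kDa GFP core.

At three, pellet the cells gently, rinse quickly in 10 mM Tris pH 7.5, and add TCA to 10%. Leave on ice for 20 minutes, spin at top speed for 10 minutes, and wash with cold acetone. Dry briefly, then boil in SDS sample buffer, adding a little Tris base if it turns yellow. Load around 20,000 cells per lane. Without TCA, add near-boiling sample buffer straight to the cell pellet and boil for five minutes.

Run the old lysate alongside. If the smear and 27 kDa band shrink, lysis was the problem. If free GFP persists, it's probably made in the living cells, so be cautious about diffuse or vacuolar fluorescence and consider changing the linker or tagging the other end.

If you later need native lysate, supplement the tablet with 10 to 50 µM E-64 and 100 µM leupeptin, and cut lysis to five or ten minutes.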